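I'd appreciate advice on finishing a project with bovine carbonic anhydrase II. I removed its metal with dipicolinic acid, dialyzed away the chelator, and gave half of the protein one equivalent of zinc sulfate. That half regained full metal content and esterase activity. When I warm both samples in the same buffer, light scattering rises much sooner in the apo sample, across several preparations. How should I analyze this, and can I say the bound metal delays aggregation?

Compare the two forms directly, and attribute a reproducible delay to zinc binding. Your metal and activity measurements are suitable evidence that reconstitution worked.

Those checks fall short when copper is added to a protein with free cysteines, as with SOD1, because copper can oxidize the thiols while leaving a fully loaded, active enzyme. That situation calls for a thiol count and a control that bypasses or reverses loading. You added only zinc, which is redox-inactive, so you have no need for that extra work.

Subtract the buffer signal from each trace and define onset in the same way throughout, for example as the point where the steepest tangent meets the baseline. Calculate the difference in onset for each pair of samples, and report the mean and confidence interval, counting independent preparations as your replicates. Keep protein concentration and heating rate matched. Because large particles can settle out of the beam, also spin down the final samples and measure the protein left in solution. If those measurements agree, say that bound zinc delays aggregation under your heating conditions.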